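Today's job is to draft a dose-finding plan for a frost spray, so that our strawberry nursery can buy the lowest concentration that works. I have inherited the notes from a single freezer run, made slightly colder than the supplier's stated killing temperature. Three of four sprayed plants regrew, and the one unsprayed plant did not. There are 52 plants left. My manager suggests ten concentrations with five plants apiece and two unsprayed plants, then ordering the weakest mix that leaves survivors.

I should put 26 plants on the full dose and 26 on water, assigned at random and frozen together, before comparing any concentrations. The weakest mix with survivors means nothing if plants also survive unsprayed. At 50% natural survival, five plants would include a survivor 97% of the time, so we would almost certainly order the lowest dose even of a useless product.

The inherited run offers no reassurance, since its one-sided Fisher p-value is 0.4. Nor does the supplier's temperature, which could trace back to one dead plant. I will ask for their count, but running slightly colder cannot substitute for it.

For 80% power at two-sided 5% significance, each group needs about 16p(1 − p)/d² + 2/d plants, with p the mean survival rate and d the difference. Assuming 50% on water and 90% on spray gives p = 0.7, d = 0.4 and 26 plants. I don't know the real baseline, and the water group will estimate it. If the spray wins, I will request more plants for dose finding, again with a full control group.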